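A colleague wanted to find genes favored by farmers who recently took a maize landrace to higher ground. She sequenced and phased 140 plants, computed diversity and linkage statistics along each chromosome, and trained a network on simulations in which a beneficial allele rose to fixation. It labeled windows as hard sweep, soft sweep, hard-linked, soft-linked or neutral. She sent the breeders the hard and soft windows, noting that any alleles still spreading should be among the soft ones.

The shortlist needs revising. A hard sweep that is still under way retains diversity, but this network will rarely call it soft. It will mostly call it linked, even when the selected site is perfectly centered, probably because one common haplotype among varied others resembles the flank of a finished sweep. She may have discarded the very genes the breeders want.

She should retrain with nine classes, adding partial hard, partial soft and a linked class for each. About 2,000 simulations per class under the landrace's inferred history is a reasonable start, with partial sweeps ending at frequencies drawn uniformly from 0.20 to 0.99. Sweeps belong in the middle of 11 subwindows, or in a random flanking one for linked classes. She should also add iHS and SAFE summaries and normalize each statistic across subwindows.

This should recover most partial hard sweeps at little cost to her original classes, though partial soft sweeps will remain difficult. Results differ between labs, so she should compare both networks on held-out simulations of all nine types before sending a new shortlist.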